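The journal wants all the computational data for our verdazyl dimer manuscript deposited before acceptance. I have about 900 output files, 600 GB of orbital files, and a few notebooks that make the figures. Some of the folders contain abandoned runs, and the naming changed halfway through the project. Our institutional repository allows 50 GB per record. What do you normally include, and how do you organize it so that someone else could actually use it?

Deposit what someone needs to check or regenerate the published numbers, which should fit comfortably in one record. That means inputs and complete outputs for every calculation behind the paper and supporting information, final geometries as XYZ files, the notebooks, and the data they plot. Text outputs compress very well.

Leave out most of the orbital files, since they can be regenerated. The exceptions are solutions that are hard to recover, such as broken-symmetry states or CASSCF active spaces for your dimers, and orbitals shown in figures. Molden or cube files make those usable without your software. Drop abandoned runs too, but keep any that support a claim or qualify a conclusion, such as a functional that reversed the singlet–triplet ordering.

Build the deposit as a scripted copy, leaving the originals untouched. Work backwards from each figure and table to find the files it needs, then arrange them by compound and calculation type, using the manuscript's labels. A CSV manifest solves the naming problem, with one row per calculation giving the new path, original name, method, basis, charge, spin state, final energy, and the figure or table it supports. Have the script check for normal termination as it goes.

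Add a short README covering the layout, software versions, units, and your sign and factor convention for any exchange couplings. Give the notebooks relative paths and an environment file. Upload a few ZIP archives, keeping the README and manifest outside them so people can browse first. CC BY or CC0 for data and MIT for code are usual.

If the essential orbitals still exceed 50 GB, put them in a second, linked record. ioChem-BD or NOMAD are good alternatives if you want searchable, parsed outputs. Reserve the DOI now for the data availability statement, and before publishing, have a colleague unpack everything on another machine and remake the figures. That catches missing files while they are still easy to add.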